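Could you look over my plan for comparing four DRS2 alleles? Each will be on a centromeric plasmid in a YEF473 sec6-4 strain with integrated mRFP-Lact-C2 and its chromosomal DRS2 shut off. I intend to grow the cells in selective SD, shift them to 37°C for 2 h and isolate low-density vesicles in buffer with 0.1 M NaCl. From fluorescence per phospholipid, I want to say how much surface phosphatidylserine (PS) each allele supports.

The usual approach is to express each allele as a percentage of wild type, but that assumes vesicles without PS read near zero. After growth in SD, they read about two-thirds as high as the parent. An allele that seems to have lost only a third of its surface PS could have lost all of it.

1. See whether you can use YPDA, where the background is four to five times lower. Check plasmid retention without selection, and confirm that every strain survives the 2 h shift, since some flippase mutants die in large numbers in that medium.
2. In each medium you use, prepare vesicles from a matching cho1Δ strain, which cannot make PS. Give it empty vector, and 1 mM ethanolamine if it needs it to grow. Wild type must read clearly above it across replicates.
3. Before correcting anything, measure fluorescence per phospholipid for wild type, cho1Δ and wild type expressing the PS-binding-deficient Lact-C2-AAA. Supplement all cultures identically.
4. If both negative controls are low, compare the alleles directly.
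5. If they are similarly high, try subtracting the cho1Δ value. The fraction of wild type becomes (allele − cho1Δ)/(wild type − cho1Δ).
6. If they disagree, move to YPDA or, if you need SD, report each allele against both baselines.

Is the subtraction sure to give the right answer? No, its accuracy has not been established. It assumes that all your strains share one background and that the probe responds linearly. It also magnifies error, because the denominator is only about a third of the original signal.

Use YPDA if your cells and plasmids tolerate it, and include cho1Δ either way. If you stay in SD, describe any allele at the cho1Δ level as having no detectable surface PS above that baseline.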